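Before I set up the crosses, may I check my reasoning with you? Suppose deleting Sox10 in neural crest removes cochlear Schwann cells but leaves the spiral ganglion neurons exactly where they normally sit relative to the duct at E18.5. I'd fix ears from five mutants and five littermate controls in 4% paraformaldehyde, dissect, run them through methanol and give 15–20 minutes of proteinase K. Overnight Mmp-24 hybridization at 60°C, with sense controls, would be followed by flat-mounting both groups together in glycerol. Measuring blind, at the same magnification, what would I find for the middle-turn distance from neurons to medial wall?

Let's imagine we measured a convincing displacement even though the neurons were normally placed, and work backwards. Sense probes check staining specificity, and blinding checks us, but neither detects tissue that deforms differently by genotype. A ganglion without Schwann cells might shrink more in methanol, soften more in proteinase K, or slide under the coverslip.

How likely is that? We would need a consistent shift of the ganglion relative to the duct, larger than the variation between ears. We have crosslinked the tissue first, and the surrounding mesenchyme and duct epithelium, which provide most of the support, remain. Shrinkage and flattening should therefore be largely shared. Overdigestion would more probably give obvious tears and scatter than a tidy displacement.

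We might also misplace the ganglion's edge if mutant neurons stain more weakly or pack more tightly. But Mmp-24 marks the neurons themselves, so losing glia shouldn't remove our landmark, and modest intensity changes should move a distinct edge only slightly.

Under your premise, we should find essentially the same middle-turn distance in mutants and controls, within ordinary mounting scatter. The absolute distances may differ from those in living tissue, but the comparison holds, and your reasoning is sound.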